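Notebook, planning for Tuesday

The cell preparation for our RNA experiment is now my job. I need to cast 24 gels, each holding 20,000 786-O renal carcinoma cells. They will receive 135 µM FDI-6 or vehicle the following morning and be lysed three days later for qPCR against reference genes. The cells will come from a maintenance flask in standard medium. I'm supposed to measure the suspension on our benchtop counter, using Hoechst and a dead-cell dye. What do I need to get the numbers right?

Seeing Hoechst and FDI-6 on the same page makes me stop and look at the order of events. When 786-O cells spend three days in gels with 135 µM FDI-6, about half end up with no nucleus visible by live Hoechst. Anything that equates nuclei with cells then undercounts. If I were counting those cultures, I would lay the Hoechst image over calcein-stained bodies and transmitted light to see which cells were being left out.

My only count comes from the maintenance flask, a day before any compound is added. It doesn't matter whether the drug destroys nuclei or interferes with the dye, because neither could affect cells that haven't encountered it. The qPCR is normalized to reference genes, so no nuclear count enters later either. The routine procedure is right.

1. I'll detach the cells, neutralize the trypsin, spin them down and resuspend them in fresh medium, pipetting gently to break up clumps.

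2. I'll mix the tube, remove an aliquot and stain it according to the counter's usual instructions.

3. I'll read it with the standard program, subtract dead cells from total nuclei and correct for the staining dilution to get live cells per milliliter.

4. Twenty-four gels need 480,000 live cells. Preparing enough for 30 allows for pipetting losses, so I need 600,000. Dividing that by the live concentration gives the volume to take.

5. I'll pellet that volume, resuspend it in enough gel solution for 30 gels and dispense equal portions, remixing as I go so that the cells don't settle.

6. Once the gels have set, I'll add medium and assign them at random to drug or vehicle.

I'll book the counter for Tuesday and seed from the number it gives me.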